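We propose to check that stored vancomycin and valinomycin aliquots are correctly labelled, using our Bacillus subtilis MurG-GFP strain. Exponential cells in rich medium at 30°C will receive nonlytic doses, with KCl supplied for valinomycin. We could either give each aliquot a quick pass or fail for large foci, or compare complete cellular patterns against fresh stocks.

Review: An identity test needs a response that the alternative substance wouldn't give. Where separate kinds of stress gather a marker into similar patches, patch formation establishes only activity. Both of these drugs make large MurG foci, so the quick test could pass a swapped tube.

Choose the full comparison. Valinomycin clusters fluid membrane domains, probably by way of MreB, and MurG stays in large foci with small ones surviving nearby. Vancomycin leaves large foci but abolishes the small ones. Test every aliquot and both fresh stocks in the same medium with 300 mM KCl, including a drug-free control, and first confirm that the fresh stocks give these patterns there. Treat near an OD600 of 0.3 and image at ten minutes, before valinomycin's small foci dwindle further. Score small foci and cytosolic signal separately from large foci, and replace any aliquot that mismatches.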